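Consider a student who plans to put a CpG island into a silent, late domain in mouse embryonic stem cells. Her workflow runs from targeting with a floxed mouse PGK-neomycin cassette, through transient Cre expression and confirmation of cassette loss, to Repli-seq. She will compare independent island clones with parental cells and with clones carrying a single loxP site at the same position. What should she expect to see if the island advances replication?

The usual approach is to credit a timing difference to the inserted element, and its weakness is that a marker may be sitting beside that element. In mouse embryonic stem cells, a retained mouse PGK cassette can make a silent, late domain replicate earlier by itself. An experiment that leaves one there needs a cassette-only control.

Now look at the order of her steps. The cassette, including its promoter, is gone before she collects any cells for timing. It cannot supply an active gene next to the island, and her comparison clones already account for the remaining loxP site. She gains nothing by rebuilding the donor with another marker promoter.

She can therefore read the profiles in the ordinary way. If the island advances replication detectably, log2(early/late) around the insertion will be higher in the island clones than in the loxP and parental controls. She should go ahead as planned and, if independent clones agree on a rise beyond replicate variation, conclude that the island advances timing at this site.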